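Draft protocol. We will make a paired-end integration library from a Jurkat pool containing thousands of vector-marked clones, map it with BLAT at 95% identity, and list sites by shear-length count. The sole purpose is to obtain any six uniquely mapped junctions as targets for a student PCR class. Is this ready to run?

Comments. A fixed pass mark can exclude real but atypical cases, much as requiring a drug to block its analogue's labelling can exclude true binding sites. In clone tracking, the 95% cutoff can erase even a dominant integration, probably where its flank differs from the reference, and shear lengths understate large clones.

Both may happen here, but they mislead only when the answer depends on completeness or abundance. You need any six junctions out of thousands, and a missing clone makes the others no less real. The plan is ready.

1. Map and count as drafted.
2. Pick six uniquely mapped sites.
3. Design one vector primer and a flanking primer for each site.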